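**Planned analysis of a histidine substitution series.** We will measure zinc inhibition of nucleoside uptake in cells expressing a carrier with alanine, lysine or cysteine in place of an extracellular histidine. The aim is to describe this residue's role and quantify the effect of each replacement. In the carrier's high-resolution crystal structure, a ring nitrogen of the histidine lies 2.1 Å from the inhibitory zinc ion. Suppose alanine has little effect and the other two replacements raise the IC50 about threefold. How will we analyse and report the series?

**Rationale.** Potency shifts mislead when they are used to establish a contact that only a model predicts. In the dopamine transporter in cultured cells, lysine and cysteine make zinc severalfold less potent at an alanine-tolerant position that is probably not a ligand. Results on this point differ among laboratories, and the check for any given residue is its distance to zinc in an experimental structure.

Our histidine already meets that check. Its 2.1 Å distance, measured in this carrier at the inhibitory site, falls within the coordination range of about 2–2.5 Å. The assignment thus holds however lysine and cysteine exert their effects. Tolerance of alanine does not overturn it, because some proteins go on binding zinc after losing a usual ligand. The standard analysis applies.

**Procedure.**

1. We will quantify surface expression and uptake without zinc for each construct, and interpret those with measurable transport.
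2. Each run will contain wild type, the three variants and a mutant of another established ligand. Cells will receive 0–10 mM zinc chloride for 5 minutes before substrate is added.
3. Nonspecific uptake will be subtracted from all readings. Percentage activity will equal 100 times specific uptake with zinc, divided by specific uptake without zinc for the same construct.
4. Curves will be fitted with one or two inhibitory components, as the data require, so that the high-affinity response is distinguished from background inhibition.
5. We will tabulate the high-affinity IC50 and maximal inhibition separately, with confidence intervals. Fold change will be mutant IC50 divided by wild-type IC50, and will be described as a change in potency, since the assay does not yield a binding constant.

**Reporting.** Given the supposed outcome, we will describe the histidine as a zinc ligand whose replacement by alanine is tolerated, and report the lysine and cysteine shifts as effects of substituting a coordinating residue.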